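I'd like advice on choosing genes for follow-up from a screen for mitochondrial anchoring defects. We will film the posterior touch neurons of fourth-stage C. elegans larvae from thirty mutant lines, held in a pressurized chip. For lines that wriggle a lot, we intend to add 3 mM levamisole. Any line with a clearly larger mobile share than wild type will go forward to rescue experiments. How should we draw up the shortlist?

Remove the levamisole option before you collect anything. At that concentration it raises the mobile share in these cells roughly twofold, even within the same chip. A restless line with normal anchoring would acquire the very signature you are selecting for. The drug probably reduces mean anterograde speed as well.

Hold every line, including wild type, under a flexible PDMS membrane in buffer alone. Try 14 psi on your liveliest line, confirm that its jitter stays below your movement cutoff, and settle on one pressure for the entire screen. Compression might dampen transport, so avoid tightening the trap for individual strains.

Use the same axon segment and cutoff throughout, and check each line for jitter and for equal visibility of small, faint moving mitochondria. Divide each worm's mobile count by its total count, and keep the two directional speeds in columns of their own. If any animals do receive the drug, leave their movies out and film fresh ones.

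Send a gene to rescue experiments only when its mutant exceeds wild type under identical, drug-free restraint.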